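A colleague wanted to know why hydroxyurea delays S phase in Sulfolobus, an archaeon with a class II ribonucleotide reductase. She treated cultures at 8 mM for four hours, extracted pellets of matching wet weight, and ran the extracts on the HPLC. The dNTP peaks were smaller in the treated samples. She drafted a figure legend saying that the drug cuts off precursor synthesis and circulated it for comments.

Peaks like these reflect both the nucleotide content of intact cells and the fraction of the pellet that is still intact. Hydroxyurea can kill many cells at this dose, leaving weight without nucleotides. Meanwhile, survivors with a working reductase and slow replication may accumulate dNTPs. The legend is therefore premature.

She should repeat with added lower doses and earlier harvests, matching cell numbers and recording viability, intact cell counts and DNA content. Each extract needs all eight nucleotides measured. Provided total NTPs follow intact cell number, she can express each dNTP as a fraction of that total and divide by the control fraction. Otherwise, she should use amounts per intact cell, since an NTP increase would create another false shortage. Absolute values belong alongside either analysis.

A roughly two- to threefold relative rise in dATP, dGTP and dTTP would contradict general starvation, even with dCTP halved. Several substantial decreases would support her legend. Findings are inconsistent across laboratories, so she needs to establish which pools move in her strain.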